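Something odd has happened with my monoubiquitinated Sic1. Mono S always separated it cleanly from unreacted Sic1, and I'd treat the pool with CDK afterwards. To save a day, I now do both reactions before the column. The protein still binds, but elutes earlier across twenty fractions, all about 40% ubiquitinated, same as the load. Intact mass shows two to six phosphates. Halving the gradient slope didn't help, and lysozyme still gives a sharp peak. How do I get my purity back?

Go back to running Mono S before the CDK reaction. Each phosphate adds up to two negative charges, so Sic1 carrying two to six elutes earlier and as a series of overlapping species. That spread swamps the shift from ubiquitin, leaving every fraction with the same 40% as the load. A shallower gradient only stretches the overlap, and the sharp lysozyme peak says the column is fine.

You can probably rescue this batch by removing the phosphates:

- Pool the fractions, concentrate, and exchange into 50 mM HEPES at pH 7.5, 100 mM NaCl, 2 mM DTT and 1 mM MnCl2. Leave out EDTA, phosphate and phosphatase inhibitors.
- Treat an aliquot with lambda phosphatase, starting around 10 to 20 units per microgram for an hour at 30 °C. Intact mass should collapse to two main species about 8.5 kDa apart. If a ladder remains, add enzyme and incubate longer.
- Dilute to your usual loading salt and run the original gradient. Getting your two familiar peaks back confirms the cause, and you can then treat the rest.
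- Rephosphorylate the ubiquitinated pool, including 1 mM orthovanadate to suppress any phosphatase carried through.

If you want to keep both reactions ahead of purification, use His-tagged ubiquitin and capture the conjugate on nickel resin, which is largely indifferent to phosphate count. This requires that Sic1 and preferably the enzymes lack His tags, and that your assay tolerates the tag. Free ubiquitin will copurify, so follow with size exclusion. Size exclusion alone is unlikely to rescue the present mixture, because one ubiquitin adds little to the apparent size of disordered Sic1.

Driving phosphorylation further with more kinase and Cks1 might narrow the peaks, but getting so many sites uniformly filled is hard. The easier way to save your day is to run Mono S in the afternoon, desalt the pool on a spin column, and leave the CDK reaction overnight at 16 to 20 °C with ATP regeneration. Check once that the phosphate distribution matches your earlier preps.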